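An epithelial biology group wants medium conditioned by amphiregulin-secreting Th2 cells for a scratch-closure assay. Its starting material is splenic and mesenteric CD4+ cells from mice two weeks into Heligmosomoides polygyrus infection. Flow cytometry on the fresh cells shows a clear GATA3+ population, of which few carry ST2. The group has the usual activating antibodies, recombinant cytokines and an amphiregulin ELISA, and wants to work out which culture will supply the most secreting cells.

GATA3+ cells with little ST2 appear in lymphoid organs because infection has primed them, while their tissue program still awaits a signal such as IL-33. The culture follows from this.

First, define the yield as Y = N × f, where N is the live cell count and f is the GATA3+ST2+FOXP3− fraction.

Second, priming is complete, so IL-4 and anti-IFN-γ are unnecessary.

Third, IL-2 sustains N and IL-33 raises f. Cells lacking ST2 can acquire it, so presorting would discard precursors.

Fourth, anti-CD3/CD28 could help only by raising N more than it cuts f. It suppresses ST2 so strongly, by an unknown mechanism, that Y falls even with IL-33.

Therefore, grow total CD4+ cells at 0.5 million/mL in complete RPMI for five days on uncoated plastic, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Confirm secretion by ELISA against IL-2-only cells, which can stain for amphiregulin after PMA/ionomycin yet release essentially none in culture. Finally, because the added cytokines carry over, include cell-free cytokine medium in the scratch assay.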